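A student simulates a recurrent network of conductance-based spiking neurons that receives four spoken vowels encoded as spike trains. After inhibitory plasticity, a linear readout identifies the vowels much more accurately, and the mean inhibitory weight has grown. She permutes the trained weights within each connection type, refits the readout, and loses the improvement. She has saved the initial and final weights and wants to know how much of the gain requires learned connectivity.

**1. Does the loss show that learned connectivity was required?**

No. Plasticity strengthens inhibition overall and also fits it to each neuron's drive. Permuting can leave heavily driven neurons with too little inhibition, damaging a network whose gain came mostly from better overall balance.

**2. What should she compare instead?**

She needs a never-trained random network with the final balance. She calculates g before and after training as inhibition divided by excitation, each measured as mean peak conductance × decay time × absolute driving force at rest. She draws fresh weights from the initial distribution, multiplies the inhibitory ones by g_trained/g_initial, and runs the same vowels without plasticity. Once rates, irregularity and correlations resemble the trained network's, she fits a new readout.

**3. How should she read the outcome?**

Using held-out accuracies across seeds, (trained − matched)/(trained − initial) estimates the share that balance leaves unexplained. It can be near zero even when permutation ruins decoding. A clearly positive share supports learned structure. If accuracy is near ceiling, she should repeat with noisier vowels.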